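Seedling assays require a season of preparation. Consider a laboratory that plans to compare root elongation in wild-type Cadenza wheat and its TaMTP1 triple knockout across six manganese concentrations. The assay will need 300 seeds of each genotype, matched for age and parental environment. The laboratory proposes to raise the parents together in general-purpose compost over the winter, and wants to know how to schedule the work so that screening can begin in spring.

The schedule depends on the medium used for the parents. Cadenza without any functional TaMTP1 bears no seed in unsupplemented compost, because zinc toxicity disables its male and female organs alike. A soil half as rich in zinc does not restore selfing. Nor are fertile carriers a convenient source, since a parent with one functional allele yields only about one knockout per thirty offspring. Finding 300 would mean genotyping some 9,000.

Knockout parents set seed at wild-type levels when grown as follows. After early genotyping, their roots are washed and they are moved into sand and perlite in equal volumes. They are fed three times per week, up to maturity, with a solution containing 0.005 µM ZnSO₄. Its other components are KNO₃ (5 mM), NaNO₃ (2 mM), Ca(NO₃)₂ (1.5 mM), MgSO₄ (1 mM), KH₂PO₄ (0.5 mM), FeEDTA (25 µM), KCl (5 µM), H₃BO₃ (1 µM), MnCl₂ (0.6 µM), CuCl₂ (0.2 µM), Na₂MoO₄ (0.1 µM) and MES (2.5 mM, pH 5.8).

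The laboratory should raise both sets of parents under this regime over the winter, so that the spring seed lots are properly matched.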